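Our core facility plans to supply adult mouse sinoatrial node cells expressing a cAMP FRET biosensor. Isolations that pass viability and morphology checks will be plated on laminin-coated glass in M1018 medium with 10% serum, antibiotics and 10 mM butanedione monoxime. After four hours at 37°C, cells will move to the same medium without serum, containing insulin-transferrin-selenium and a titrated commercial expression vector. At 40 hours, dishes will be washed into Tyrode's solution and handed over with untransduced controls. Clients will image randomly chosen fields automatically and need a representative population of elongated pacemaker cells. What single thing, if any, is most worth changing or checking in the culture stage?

For random fields to give clients what they need, healthy isolates must attach, express the sensor, survive and still be elongated at 40 hours. The morphology check comes before culture, so I have no direct assurance of that last step.

Laminin is a suitable substrate, and withdrawing serum after four hours limits fibroblast growth and dedifferentiation. The vector is titrated, and untransduced dishes will expose its toxicity and provide background fluorescence. Those dishes share the medium, however, so they cannot identify damage caused by it.

That leaves me with the assumption that butanedione monoxime will preserve these cells as it does ventricular myocytes. Sinoatrial cells fire spontaneously, so they depend heavily on sustained suppression of contraction. BDM is a weak myosin inhibitor that, at 10 mM, also disturbs ion currents, calcium handling and metabolism. Residual contraction combined with those effects could make thin pacemaker cells shorten and round up over two days while remaining alive and fluorescent. Washing into Tyrode's would reverse the acute drug effects but would not restore their shape. Someone selecting cells by eye could work around this, whereas automated imaging would collect rounded cells or, after filtering, a selected minority.

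Blebbistatin inhibits myosin much more potently and selectively. My recollection is that it also preserves cultured sinoatrial morphology better, although I am unsure by how much, and my choice partly rests on that. Results on this advantage over BDM vary from lab to lab. Ordinary blebbistatin is fluorescent and phototoxic under blue light, so any residue would be awkward for a typical cyan and yellow FRET sensor. Para-nitroblebbistatin largely avoids both problems.

I think loss of elongated cells in BDM is the likeliest way for this culture to fail its clients. I would replace BDM with para-nitroblebbistatin in both media, confirming the switch on split isolations by counting the fraction of elongated, beating cells in random fields after the 40-hour washout.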